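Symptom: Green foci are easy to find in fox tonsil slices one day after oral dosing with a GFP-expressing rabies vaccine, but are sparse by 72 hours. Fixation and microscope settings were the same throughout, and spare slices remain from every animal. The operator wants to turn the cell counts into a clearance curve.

Likely cause: From day 2, viral nucleoprotein (N) accumulates while some infected cells show no GFP, so green counts can exaggerate clearance. Requiring both markers misses the same cells.

Remedy: Immunostain the spare slices for N and search in that channel. Count every nucleated cell with cytoplasmic N above unvaccinated and secondary-only controls, then divide by the total volume surveyed. Note GFP status afterward.

Check: The size of the undercount is not established, so calculate the daily fraction of N-positive cells lacking GFP. Steady N counts alongside dwindling green counts point to reporter loss.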